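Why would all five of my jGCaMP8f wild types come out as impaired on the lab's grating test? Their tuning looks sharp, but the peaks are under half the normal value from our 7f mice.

Most likely your mice are fine and the 7f cutoff doesn't transfer. At 30 Hz in anaesthetised V1, expect 8f grating peaks around 0.4 times those of 7f, despite its larger single-spike response. Its brief peaks fall between frames, and less signal probably accumulates during a grating. Sharp tuning in all five also argues for healthy cortex.

- Averaging windows or smoothing suited to 7f can shrink 8f peaks further, so check unsmoothed traces. To test for missed peaks, image a narrow field at 120 Hz and compare with every fourth frame, treating blanks identically. Faster scanning may not close the gap.
- Weak expression or uncorrected background also lowers ΔF/F. Compare resting brightness, time since injection and neuropil subtraction.
- To exclude a rig change, image one 7f mouse again. If it scores normally, the rig is fine.

Use your five to start an 8f reference, and judge mutants against 8f littermates, as the ratio is only a rough guide. If you need the old cutoff, stay with 7f.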